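Read quickly, a sugar analysis of an antibody-purified protein seems to describe everything the cells secreted. It describes only what the antibody caught. Attachment sites can look fuller than they are overall, possibly because molecules missing sugars fold badly and escape capture. Replicates agree, since each repeats the selection. Any purification can favour some molecules this reproducibly.

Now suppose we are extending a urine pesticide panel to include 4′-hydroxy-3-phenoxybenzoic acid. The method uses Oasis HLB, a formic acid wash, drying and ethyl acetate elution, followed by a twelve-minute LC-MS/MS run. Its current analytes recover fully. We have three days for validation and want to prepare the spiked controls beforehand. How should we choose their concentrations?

Those concentrations depend on how much of a different molecule gets through an inherited purification, and the others' success can't tell us. Our cartridge selects as the antibody does, although here the trouble may be release instead of capture. Assume a modest loss, and the low controls may vanish on all three days.

Under these conditions, budget for about 10% recovery of this phenolic acid. Bond Elut Plexa recovers it fully, but can lose polar neutrals that HLB keeps. So first run the whole panel on both, using pooled urine with blanks and triplicate spikes before and after extraction. Before divided by after gives recovery. After divided by a solvent standard gives the matrix factor. Pick the sorbent, then set your concentrations using the product of the two.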